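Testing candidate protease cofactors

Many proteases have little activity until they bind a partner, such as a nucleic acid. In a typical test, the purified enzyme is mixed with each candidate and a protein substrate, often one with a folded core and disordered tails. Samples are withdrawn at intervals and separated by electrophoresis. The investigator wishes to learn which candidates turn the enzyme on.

Place one dye at the very tip of the tail that the enzyme prefers to cut. If that preference is unknown, label each end separately. Some cofactors promote mainly shallow clipping, as short blunt DNA duplexes do when SPRTN trims about 2 kDa from histone H1's C-terminus. Antibodies and internal labels can make such a product look uncut, whereas a terminal dye leaves with the peptide.

Remove unreacted dye, use a peptide-retaining gel, and image everything down to the front. Any fragment accumulating above controls lacking cofactor or enzyme indicates activation, however small it is.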